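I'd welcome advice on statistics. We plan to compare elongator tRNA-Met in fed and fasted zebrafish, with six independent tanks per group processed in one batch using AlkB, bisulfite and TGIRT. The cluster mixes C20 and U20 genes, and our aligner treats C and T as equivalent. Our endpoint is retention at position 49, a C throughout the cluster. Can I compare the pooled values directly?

Batch effects would be most people's concern, but your samples will all be processed together.

You are pooling unlike molecules, which can mislead when one kind is misread as the signal sought in another. At position 20, a modified uridine, probably acp3U, can survive AlkB and read as C, inventing m5C that a dilution correction would then inflate.

That may well happen in your libraries. To affect a result, though, it has to occur at the position being scored. You are scoring 49, where no member supplies an encoded uridine, and a C-for-T change at 20 cannot alter your alignments.

Go ahead with the pooled values. Calculate C/(C+T) at position 49 for each tank, apply your normal coverage and conversion filters, and compare the two groups with tanks as the replicates. Report the difference and its confidence interval.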